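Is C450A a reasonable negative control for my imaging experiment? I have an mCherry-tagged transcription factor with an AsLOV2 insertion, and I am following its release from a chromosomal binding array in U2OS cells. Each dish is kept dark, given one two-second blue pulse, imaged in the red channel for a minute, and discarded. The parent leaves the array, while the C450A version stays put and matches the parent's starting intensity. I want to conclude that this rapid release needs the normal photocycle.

Yes, that is a reasonable control and the usual interpretation.

Cysteine mutants become a concern when blue light stays on for hours and a product such as a reporter protein builds up. Under those conditions, C450V can still give a response of tenfold or more, and C450A cannot be assumed safer. Q513L would be my first choice for that kind of experiment.

You give one two-second pulse and watch the protein's location for a minute. There is no prolonged exposure or accumulating product to magnify a weak response. Your mutant also starts out bound like the parent and stays bound, so it is behaving as a dark-state control should in the assay that matters.

Carry on with C450A. Subtract the image background, divide each array's intensity by its value before the pulse, and compare parent and mutant time courses across independent dishes, with unpulsed cells to account for bleaching. Labs differ in how completely they find these mutants locked, so check that the mutant trace stays flat in each repeat, and limit your claim to this pulse protocol.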